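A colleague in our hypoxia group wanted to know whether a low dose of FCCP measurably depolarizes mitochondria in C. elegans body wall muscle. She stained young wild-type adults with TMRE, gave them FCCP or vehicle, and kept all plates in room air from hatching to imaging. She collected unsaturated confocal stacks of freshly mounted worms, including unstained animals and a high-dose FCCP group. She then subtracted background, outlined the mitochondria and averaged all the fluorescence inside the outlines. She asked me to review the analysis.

Her analysis suits this experiment, and she can go ahead with it.

Averaging the whole mitochondrial signal becomes a problem after severe hypoxia. That stress produces mitochondrial protein aggregates, even in wild-type worms, and TMRE stains them as puncta. Their light can raise the average and conceal depolarization, so they have to be excluded and counted separately. Her animals, however, spent their whole lives in room air, where such puncta are rare. There was no hypoxic exposure to correct for.

She can finish in the ordinary way.

1. Confirm that dye loading and microscope settings were the same for every group.
2. Keep subtracting one constant background value, taken from the matched unstained animals.
3. Read intensities from individual in-focus slices, since a maximum projection favors the brightest pixels.
4. Keep the mitochondrial outlines generous and inspect them over the images. This deserves the most care here, because FCCP dims mitochondria and a strict threshold would discard the ones that responded most.
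5. Average over the full mitochondrial mask to obtain one value for each worm.
6. Divide each value by the average for that day's vehicle controls, and compare the groups with worms as the units of observation.
7. Check that the high FCCP dose brings the signal close to background, as it should if the staining reports potential.

A spot removal step would add nothing useful. It could also do harm, since an uncoupler can fragment mitochondria, and a detector might mistake small, round fragments that are still polarized for aggregates. If her low-dose animals are dimmer than the vehicle animals and the control behaves as expected, she can read that as reduced membrane potential.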